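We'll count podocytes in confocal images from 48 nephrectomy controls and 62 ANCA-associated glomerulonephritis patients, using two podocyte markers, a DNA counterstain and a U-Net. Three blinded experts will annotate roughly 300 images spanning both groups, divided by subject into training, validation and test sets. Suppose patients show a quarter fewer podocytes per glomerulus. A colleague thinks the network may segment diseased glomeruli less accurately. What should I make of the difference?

The colleague's concern has a reasonable basis, since crescents, sclerosis and inflammatory cells make glomeruli harder to segment. To create the whole difference, however, the network would have to miss about a quarter of the podocytes in patients beyond its error in controls. It is trained on expert annotations from both groups, and labelled nuclei are comparatively distinct objects. A differential error of a few percent is plausible, but one of 25% is unlikely and would be conspicuous in the test set. Because the split is by subject, that set gives a fair check. The useful comparison is the signed difference between network and expert counts in each group, since an overall overlap score could conceal undercounting.

A separate limit is that injured podocytes can lose marker expression, which would mislead experts and network alike. Two markers and a DNA counterstain help with cells that are merely dim, though not with those that have lost both markers. This bears on how much of the deficit represents detachment or death, rather than on whether identifiable podocytes are fewer, and real loss is expected in a disease that destroys capillary tufts.

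The difference should be read as a real reduction of about a quarter in marker-positive podocytes per glomerulus, consistent with podocyte depletion in the patients. Reporting the test-set counting error separately for each group, with no data beyond those already planned, should answer the colleague. Only substantial undercounting specific to patients would justify revising that reading.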